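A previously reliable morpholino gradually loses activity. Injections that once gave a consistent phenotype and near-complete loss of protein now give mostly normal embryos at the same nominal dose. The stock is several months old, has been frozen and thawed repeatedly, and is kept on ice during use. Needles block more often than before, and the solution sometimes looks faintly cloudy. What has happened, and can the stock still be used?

The morpholino has most likely come out of solution through chilling and repeated freezing, which lowers the delivered dose and blocks needles. It is chemically very stable, so the stock is probably recoverable.

Heat it at 65 °C for 10 minutes and vortex. If it stays cloudy or weak, autoclave it once on a liquid cycle with vacuum drying off. Spin it down, then check the supernatant's concentration at 265 nm in 0.1 M HCl, using the supplied molar absorptivity. Retest at your original dose, confirming protein loss.

Keep it tightly sealed at room temperature, at 1 mM or less in sterile water, and off ice while injecting. Replace it if activity does not return or the cloudiness proves to be microbial under the microscope.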